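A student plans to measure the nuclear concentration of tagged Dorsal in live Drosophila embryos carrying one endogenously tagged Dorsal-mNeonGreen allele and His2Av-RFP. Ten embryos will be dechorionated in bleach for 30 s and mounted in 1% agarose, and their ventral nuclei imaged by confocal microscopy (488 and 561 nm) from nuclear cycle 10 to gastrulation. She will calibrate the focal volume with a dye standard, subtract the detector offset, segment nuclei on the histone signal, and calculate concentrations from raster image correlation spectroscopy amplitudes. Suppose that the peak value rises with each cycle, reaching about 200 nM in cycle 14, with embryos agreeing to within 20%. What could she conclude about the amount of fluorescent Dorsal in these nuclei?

Let's start with what the amplitude measures. It reports intensity fluctuations relative to the mean, so it falls as more independently moving fluorescent particles occupy the focal volume. Steady background lowers it too, and we could mistake autofluorescence for extra Dorsal.

How much would that take? The apparent concentration is inflated by the square of total signal over true signal. Background at 5% of the true signal adds about 10%, while doubling the answer needs about 40%. The strongest autofluorescence comes from yolk and vitelline membrane, which confocal sectioning and the histone mask largely exclude. Without tagged Dorsal, we would expect dim nuclei with almost no diffusion-shaped correlation. Bright ventral nuclei should be far above that level, so background is unlikely to matter here.

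We should also ask what counts as a particle. Dorsal dimerises, and a dimer carrying two fluorescent tags moves as one. With half the protein tagged and random pairing, we would undercount fluorescent subunits by at most about a third, which leaves the scale and trend intact.

She can conclude that fluorescent Dorsal in ventral nuclei peaks higher in each successive cycle, reaching roughly 200 nM, counted as fluorescent particles, in cycle 14. Total Dorsal will be higher, because untagged protein and immature fluorophores are invisible.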